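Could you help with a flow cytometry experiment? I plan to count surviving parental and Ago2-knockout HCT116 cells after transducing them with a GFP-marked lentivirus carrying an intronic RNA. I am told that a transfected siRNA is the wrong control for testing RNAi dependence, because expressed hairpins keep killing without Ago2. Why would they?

The cause is unsettled. In HCT116 derivatives, removing Ago2 disarms transfected siRNAs but leaves lentiviral shRNAs toxic. Sustained or high expression may let hairpins use the other three Argonautes; guide sequence, potency and additional non-RNAi toxicity are alternatives. Not every lab sees the split, so check yours: put seed-acting and scrambled hairpins into your GFP vector and count live green cells in both genotypes. Expect continued killing, which makes an unrescued intronic RNA inconclusive. Argue against RNAi only if the knockout rescues the hairpin but not your RNA.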